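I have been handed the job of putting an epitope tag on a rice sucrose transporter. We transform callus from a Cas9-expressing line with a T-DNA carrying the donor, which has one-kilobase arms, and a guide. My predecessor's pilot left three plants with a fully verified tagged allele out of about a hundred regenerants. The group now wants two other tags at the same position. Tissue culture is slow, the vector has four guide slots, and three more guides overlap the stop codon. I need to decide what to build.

My first thought is to fill the slots, since better cutting usually means more knock-ins. But this guide already works. In Arabidopsis, adding cassettes to an efficient guide can bring no extra cutting and reduce precise knock-ins severalfold, whether the additions are identical or different. Junction PCR can stay just as positive, so my quickest assay would miss the loss. That evidence is thin, other labs' results are mixed, and rice may differ, so I need to check it here.

First, I will rank the guides singly in our own Cas9 line, measuring indels in about twenty transformants each. Rankings from an all-in-one vector may not carry over.

Second, I will give each donor one cassette of the winner, with no second guide as insurance.

Third, I will record junction-positive plants and precise plants separately. A plant is precise only if primers outside both arms amplify the correct full-length allele. One good junction says nothing about the other end.

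Fourth, if I keep getting a few percent precise events, the design stays. If yield is poor, say well under one percent, extra cassettes may help. I would then try three copies of the best guide or all four guides, as well as the runner-up alone, with the original construct alongside. Repeating the U6 promoter appears acceptable, at least in Arabidopsis.

Fifth, I will size the screen from the precise rate p. About 3/p independent transformants give a 95% chance of at least one event. At 0.03 that means 100 per tag, and I will allow more because the pilot estimate is rough.

Finally, any larger construct must show that it raises indel frequency and precise yield. I will compare precise counts with Fisher's exact test, remembering that a handful of events cannot rank constructs firmly. For now, three slots stay empty.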